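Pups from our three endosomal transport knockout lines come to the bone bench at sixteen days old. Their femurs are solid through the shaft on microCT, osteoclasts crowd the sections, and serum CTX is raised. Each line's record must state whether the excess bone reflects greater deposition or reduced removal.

1. Do not classify from serum, since CTX can reach roughly 2.5 times normal despite minimal resorption. CTX/TRAcP 5b is no safeguard, because transport defects can also hinder TRAP release.
2. For all three lines, grow mutant and littermate spleen cells on bone slices with M-CSF and RANKL, because bone has replaced the marrow.
3. Calculate resorbed area per osteoclast for each pup, so cell numbers cannot disguise failure.
4. Record defective resorption when osteoclasts form but the mutant/wild-type confidence interval falls below your preset margin.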